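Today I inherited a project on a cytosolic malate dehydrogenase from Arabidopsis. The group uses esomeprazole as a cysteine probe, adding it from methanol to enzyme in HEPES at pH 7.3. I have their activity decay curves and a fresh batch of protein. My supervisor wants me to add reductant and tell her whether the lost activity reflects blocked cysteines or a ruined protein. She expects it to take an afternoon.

My instinct is to say that rescue means blocked cysteines and failure means denaturation. But that assumes a disulfide, and this esomeprazole has never been acidified. Under neutral conditions, such drugs can cap cysteines with something dithiothreitol (DTT) won't remove, so even a well-folded enzyme could stay dead. The likely link runs from sulfur to benzimidazole C2, although the evidence is indirect and I must test our protein myself.

I'll give separate portions 5 mM DTT when roughly three quarters, half and a fifth of the activity remains, leaving another portion alone. If the decline merely stops, I've only mopped up free drug.

I also need thiol counts before and after 15 minutes in DTT. After spinning, desalting and remeasuring protein, I'll use Ellman's reagent in SDS. With a 1 cm path, thiols per monomer equal ΔA412/(13,600 × molar monomer concentration).

Getting both thiols and activity back would suggest a disulfide. Thiols alone would suggest structural damage. Getting neither would point to a resistant adduct, and I'd then check folding by circular dichroism and repeat the reduction in denaturant to look for a buried disulfide.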